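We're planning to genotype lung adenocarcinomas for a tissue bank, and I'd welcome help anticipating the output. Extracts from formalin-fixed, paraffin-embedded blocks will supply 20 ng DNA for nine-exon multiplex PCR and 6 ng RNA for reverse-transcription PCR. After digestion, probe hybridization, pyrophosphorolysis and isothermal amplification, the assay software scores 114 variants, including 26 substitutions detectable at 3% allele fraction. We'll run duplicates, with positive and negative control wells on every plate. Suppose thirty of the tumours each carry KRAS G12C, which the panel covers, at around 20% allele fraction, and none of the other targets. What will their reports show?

Counting molecules is the quickest way to see your margins. Twenty nanograms is roughly 6,000 haploid genomes. If fixation leaves only about a tenth amplifiable, you have 600 copies of the KRAS site, of which around 120 are mutant. Sampling would move the 20% fraction by only a couple of percentage points, and it is nearly seven times the detection limit. Running out of mutant template would take an exceptionally poor block. Saturation of the final amplification would not matter for a present-or-absent call.

The opposite concern is that normal sequence might generate false calls. Pyrophosphorolysis strongly favours perfectly matched probes, so wild-type template gives a much slower signal, and the thresholds must already accommodate samples that are almost entirely wild type. Formalin adds cytosine deamination, but typically at roughly a fraction of a percent per site. With 600 usable copies, that means zero to a few damaged molecules, against about 18 at the 3% limit. Damage could become competitive if only a few dozen copies survived, but such sporadic events would rarely recur in both duplicates. G12C itself is a G-to-T change, which deamination does not produce, and it mismatches probes for other substitutions at that codon.

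You should expect all thirty reports to show KRAS G12C detected and the other targets, including the RNA targets, not detected, with agreeing duplicates and passing controls. The calls will be qualitative, so they will not give the 20% figure. An occasional badly degraded block may fail quality checks and need re-extraction.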